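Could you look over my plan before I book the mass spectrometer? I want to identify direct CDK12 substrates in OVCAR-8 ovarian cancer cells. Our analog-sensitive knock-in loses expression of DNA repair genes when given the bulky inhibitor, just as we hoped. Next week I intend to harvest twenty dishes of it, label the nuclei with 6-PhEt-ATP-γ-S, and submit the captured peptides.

Put extra, tagged CDK12-AS into that knock-in before you harvest. Check by western blot that levels rise, then pull down the tag to make sure cyclin K comes with it. Your expression result proves inhibition, but endogenous CDK12 may label so poorly that you miss most sites, even those on polymerase II. Experience across cell lines is slim, so pilot the labeling with and without the construct. Omit it only if the knock-in already labels strongly and specifically and returns known substrates. Afterward, test your hits by inhibition in cells lacking the construct.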